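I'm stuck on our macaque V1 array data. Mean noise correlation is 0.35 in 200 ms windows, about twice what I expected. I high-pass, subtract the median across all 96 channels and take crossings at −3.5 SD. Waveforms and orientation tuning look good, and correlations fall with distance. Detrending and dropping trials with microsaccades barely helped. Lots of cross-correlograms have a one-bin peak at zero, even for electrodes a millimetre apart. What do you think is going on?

My best bet is shared background voltage crossing threshold. Assuming 1 ms bins, those peaks are too sharp for typical cortical synchrony at a millimetre. Median subtraction removes only the array-wide signal, and the remainder can push channels past −3.5 SD together while waveforms, tuning and the falloff with distance look fine.

Measure how often each pair's crossings coincide within ±0.5 ms, compared with spike times jittered by about 10 ms. If the excess is widespread, whiten across channels before thresholding. ZCA-whiten your filtered, median-subtracted voltages and mark events beyond 3 SD. Re-estimate the covariance from the unwhitened data without those events, so it describes the background, and redo the whitening with that. Start detection at −6 SD of the whitened background.

The benefit varies, so check that excess coincidences vanish while rates and waveforms hold. If rates fall, compare at matched rates, since losing spikes also lowers correlations. Whitening can also distort real submillisecond synchrony.

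Inspect the raw traces at remaining coincidences. Muscle, solenoid or movement transients hit many channels, perhaps ten or more, often around licking or reward. Blank 1 ms either side on all channels and recompute. If they persist, try sorted units and check the ground and reference connections.

If the coincidences instead involve a few fixed pairs, suspect crosstalk. Distant electrodes can be neighbours on the connector, so plot peak size against pinout and drop one channel from each offending pair.

Should the peaks vanish but correlations stay high, the remainder is probably multiunit pooling and shared arousal fluctuations. Pooling alone can double correlations relative to single units, so check that your expectation came from multiunit data.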